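**Low counts from production strains**

Until enough time has passed, a slow response is indistinguishable from none. Reactive ceramics for bone repair illustrate this. In a customary short test, several may all leave red blood cells intact. Over a day, possibly because they keep changing the surrounding liquid, they destroy very different proportions. The short test misses both the amount and the ranking.

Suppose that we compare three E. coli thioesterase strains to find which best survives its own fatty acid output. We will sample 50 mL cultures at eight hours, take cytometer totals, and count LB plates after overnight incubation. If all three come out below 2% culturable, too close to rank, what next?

One customary early reading can flatten real differences by omitting whatever happens later. Colony appearance here corresponds to red cell bursting, so survival may be understated and a hardy strain overlooked.

Stressed producers may take about five days to show all their colonies, probably owing to uneven recovery from injury. Similar strains take different times, and the slower can have many more survivors. Follow each to its plateau:

1. Keep all dilutions and mark the overnight colonies.
2. Store at room temperature, protected from drying.
3. Recount daily for at least five days, until two consecutive days add nothing.
4. Rank by final CFU per cell, using plates with 30–300 colonies.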